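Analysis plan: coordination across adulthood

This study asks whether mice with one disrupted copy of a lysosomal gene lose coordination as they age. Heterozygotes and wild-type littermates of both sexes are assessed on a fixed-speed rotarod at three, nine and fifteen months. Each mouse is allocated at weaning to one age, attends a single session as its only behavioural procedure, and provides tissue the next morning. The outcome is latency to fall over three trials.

Earlier rod sessions can conceal impairment when the same animals return for testing, because mutants may compensate through practice. Here, every age group arrives without such experience, so latencies will be compared directly.

After inspecting the data by trial and sex, we will fit a mixed model containing genotype, age, their interaction, sex and trial, with random intercepts for litter and mouse. Genotype contrasts will be presented at each age with 95% confidence intervals. A precise estimate near zero will be interpreted as preserved coordination on this task at that age.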